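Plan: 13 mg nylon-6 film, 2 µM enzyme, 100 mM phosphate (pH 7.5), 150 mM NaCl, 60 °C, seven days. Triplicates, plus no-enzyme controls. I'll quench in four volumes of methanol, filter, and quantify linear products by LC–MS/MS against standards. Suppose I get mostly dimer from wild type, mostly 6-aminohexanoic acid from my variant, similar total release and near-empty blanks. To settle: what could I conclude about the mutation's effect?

Let's imagine we announce that the mutant digests nylon to monomer, and we turn out to be wrong. What could the blanks have missed? Nylon-6 carries residual caprolactam and cyclic oligomers, and we have no extraction step. Those rings could leach into every tube, yet stay invisible to our linear-product assay until an enzyme opens them. At a rough 1% of film mass, we'd have 130 µg, enough to rival a low-conversion digest.

Could that fake our shift? If the variant merely gained the ability to open caprolactam, we'd see extra monomer on top of the usual dimer, and a higher total. Instead, monomer replaces dimer. We'd need a coincidentally matched loss of dimer production, which is less likely than the variant simply cleaving dimer. So the rings could mislead us about where the products originate, but they explain the changed profile poorly.

Next, the blanks contain no protein preparation, so could a contaminating hydrolase be cutting the dimer? It would have to accept an unnatural amide, work at 60 °C and occur mainly in the variant preparation. With comparably purified enzymes, that's unlikely.

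Now let's check our bookkeeping. Each dimer holds two repeat units, so equal moles of product could mean that the variant released only about half as much material. We should compare totals in 6-aminohexanoic acid equivalents.

With totals matched that way, we can conclude that the mutation shifts the product distribution towards monomer without appreciably changing seven-day release. The likeliest explanation is better cleavage of dimer or other short oligomers, which we can test by giving each enzyme pure linear dimer. One endpoint doesn't tell us that their rates are equal, or that attack on the polymer has changed. Before calling the yield polymer breakdown, we'd confirm it on thoroughly extracted film.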